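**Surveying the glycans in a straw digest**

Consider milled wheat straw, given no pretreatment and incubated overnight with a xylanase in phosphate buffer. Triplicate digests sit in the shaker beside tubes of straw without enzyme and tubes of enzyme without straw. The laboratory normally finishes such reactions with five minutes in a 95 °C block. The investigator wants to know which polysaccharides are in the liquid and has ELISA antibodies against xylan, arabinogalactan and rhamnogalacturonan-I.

Stop these digests on ice for 5 minutes, and keep them out of the heating block. Raw grass sheds pectic arabinogalactans into buffer unaided, and brief heating can erase much of their arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating attached proteins. Controls heated alongside the digests suffer the same loss and therefore conceal it.

Centrifuge at 4,000 × g for 15 minutes at 4 °C, pass the cold liquid through low-binding 0.2 µm filters, and snap-freeze single-use aliquots for storage at −80 °C. Assay total sugar in one and thaw the others on ice. Coat 300 ng of glucose equivalents per well to compare composition, or use a common dilution to compare release.

The evidence for the loss is limited and supplies no correction factor. Heat an extra set of straw controls, and allow heating only for antibody groups whose heated and unheated readings agree within replicate variation.

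Chilled xylanase can resume work as plates dry. Coat clarified control liquid containing a little soluble xylan, with and without fresh enzyme. If enzyme lowers the signal, read xylan from heated aliquots and pectins and arabinogalactans from unheated ones.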